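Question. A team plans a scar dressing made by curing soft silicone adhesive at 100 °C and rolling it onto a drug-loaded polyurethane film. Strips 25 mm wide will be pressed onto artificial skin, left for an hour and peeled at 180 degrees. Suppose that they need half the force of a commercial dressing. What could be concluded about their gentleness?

Model answer. Two finished solids are pressed together and later pulled, and nobody examines where they part. A bond that survives assembly may fail under a new stress, so that the measurement describes something unintended. In histology, slices of aerogel implant survive cutting but come off common slides during staining, leaving gaps that resemble absorption by the body.

Here the film might lift away while the silicone remains on the artificial skin. The low force would then measure a dressing coming apart, and gentleness cannot yet be claimed.

Separately cured silicone can fail this way on acrylic drug matrices. The remedy there is to coat it as a liquid and cure it in place, which probably lets it wet and anchor before setting. On polyurethane this is a suspicion, to be settled by inspecting both surfaces after peeling. If silicone has transferred, try the acrylic procedure, provided that film and drug tolerate it. Dry to under 1% residual solvent, coat at 15–20 mg/cm², since 10 is borderline for curing, and heat at 80 °C for 20 minutes. Compare forces only for strips that come away whole.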